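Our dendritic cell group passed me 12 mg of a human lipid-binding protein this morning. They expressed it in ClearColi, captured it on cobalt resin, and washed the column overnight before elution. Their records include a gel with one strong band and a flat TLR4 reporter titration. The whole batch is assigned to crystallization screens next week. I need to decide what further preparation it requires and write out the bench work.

ClearColi and a flat TLR4 result make me pause, because such preparations can still stimulate human monocytes and dendritic cells, probably through lipoproteins that activate TLR2. For protein going onto those cells, I would keep a polymyxin B resin step and verify it on monocytic reporters with added TLR4, MD2 and CD14. A good response to synthetic lipopeptide alone would not prove a reporter sensitive enough.

But all of this batch goes into crystallization drops. The false signal requires cells that sense bacterial ligands, and there will be none. I can skip both the resin and the reporter work. What I need is uniform, concentrated protein, so the usual route applies.

1. I will spin the eluate in the cold to remove precipitate and save a little for a reference gel.
2. I will equilibrate a gel filtration column in 20 mM HEPES, pH 7.5, with 150 mM NaCl, provided the protein tolerates that buffer. Running the sample through it will remove imidazole and separate aggregates.
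3. I will check fractions across the main peak by SDS-PAGE and pool the cleanest, leaving out any early shoulder.
4. I will concentrate the pool toward 10 mg/ml, watching for cloudiness, and measure absorbance at 280 nm using the calculated extinction coefficient.
5. I will spin it again and check for aggregation by dynamic light scattering. If it has aggregated, I will adjust the salt or pH before using any screens.
6. I will set sitting drops with equal volumes of protein and reservoir solution, seal the plates, and hold them at 20 °C.
7. I will inspect the drops immediately, the next day, and then weekly, refining any promising conditions.

Leftovers will be flash-frozen in small aliquots for crystal optimization, labeled with the expression strain and purification history.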